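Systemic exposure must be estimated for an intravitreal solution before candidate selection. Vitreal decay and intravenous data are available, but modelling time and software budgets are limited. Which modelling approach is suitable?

Use a simple compartmental model in which the eye is a depot releasing drug by a first-order process. A spreadsheet or free R package is sufficient.

1. Fit log vitreal concentration against time to obtain the release rate constant.
2. Estimate clearance and volume from the intravenous data, adding a second compartment only if clearly needed.
3. Link the two both directly and through a transit compartment, since drug leaving the vitreous can be slow to reach blood, lowering and delaying the peak. Start with the transit rate equal to the release rate. Assume complete systemic availability, which is conservative for exposure. Either way, AUC is the total dose across both eyes divided by clearance.
4. Simulate Cmax and accumulation at the intended dosing interval. Direct transfer gives the conservative Cmax. If vitreal release is the slowest process, plasma will eventually decline with the vitreal half-life.
5. For human predictions, scale systemic parameters allometrically and ocular half-life separately. For macromolecules, about twice the rabbit value is a reasonable start.
6. Vary clearance, release and transit rates two- to threefold each way, and compare exposure with systemic potency or toxicology limits.

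If only average exposure matters, dose divided by the product of clearance and dosing interval is enough. Physiologically based modelling is worth the effort mainly when margins are narrow and tissue binding or ocular metabolism could change the candidate ranking. Before investing in it, assay any plasma retained from the vitreal study, since even a few samples test the prediction directly. Not every drug shows a delay, so check early and late samples, fitting any transit rate with the other rates fixed.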